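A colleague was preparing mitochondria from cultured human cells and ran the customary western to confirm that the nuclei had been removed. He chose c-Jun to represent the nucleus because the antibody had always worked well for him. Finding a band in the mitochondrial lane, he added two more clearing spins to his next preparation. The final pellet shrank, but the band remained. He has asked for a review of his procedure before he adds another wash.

The usual reasoning is that a transcription factor belongs in the nucleus, so finding it elsewhere calls for more cleaning. Its flaw is that c-Jun and Jun-D also occupy mitochondria in certain human cells, where they can bind mitochondrial DNA. Spinning cannot separate mitochondria from a protein they contain. He may be sacrificing yield to clean a sample that was already fine, and c-Jun alone cannot tell him.

The essential correction is to judge nuclear carryover by histone H3, even if that means ordering an antibody. Switching to another factor reported in mitochondria, such as CREB, STAT3 or RelA, would recreate the ambiguity.

He should then return to a simple separation. Nuclei come down in 7 minutes at about 720 × g. Only the top 70% of that supernatant should go forward to a 12-minute spin at 10,000 × g, which collects the mitochondria.

Next, he should run matched amounts of nuclear, mitochondrial and cytosolic protein, about 15–20 µg each, and detect H3, VDAC1 and tubulin. Leaving the dye front on the gel and choosing a 0.2 µm membrane will help retain H3, which migrates around 17 kDa.

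Once intense H3 in the nuclear lane has shown that detection works, he can read the mitochondrial lane. It is acceptable when it shows VDAC1 enrichment, little tubulin, and H3 that is missing or scarcely visible after a long exposure. Persistent c-Jun does not overturn that verdict. A definite H3 band is the signal to repeat the low-speed step or break the cells less forcefully.

The behavior of Jun proteins may differ between cell types, so only this side-by-side check will settle matters for his line. Passing it says nothing about other organelles in the pellet, and a claim that c-Jun truly resides in his mitochondria would need separate evidence, such as controlled immunogold labeling.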